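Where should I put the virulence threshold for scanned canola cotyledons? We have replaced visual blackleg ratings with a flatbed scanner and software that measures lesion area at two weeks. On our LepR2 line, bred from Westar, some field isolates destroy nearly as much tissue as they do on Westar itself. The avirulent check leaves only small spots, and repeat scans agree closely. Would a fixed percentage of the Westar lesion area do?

No threshold on that line will settle it. A Westar-derived background can express LepR2 so weakly that avirulent isolates make large lesions, which your scanner faithfully measures. Only some isolates do this, so your check cannot vouch for the others.

Leave those isolates unclassified and scan them again on a strongly expressing line, such as Topas-LepR2, beside its parent. Derive area cutoffs there from several avirulent references and one virulent reference. Provided the parent is fully diseased, restricted lesions indicate avirulence, while lesions approaching the parent's size indicate virulence.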